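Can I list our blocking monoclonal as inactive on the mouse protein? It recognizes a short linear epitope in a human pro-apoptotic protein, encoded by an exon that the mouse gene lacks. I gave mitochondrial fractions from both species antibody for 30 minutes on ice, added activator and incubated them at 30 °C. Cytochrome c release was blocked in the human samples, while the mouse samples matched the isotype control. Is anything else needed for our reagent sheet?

Reading species reactivity straight from an assay pre-incubated on ice is common practice, and its weakness is that it can miss an ortholog that binds slowly. In that case the epitope is present, but little antibody attaches in the cold, and the activator sets off irreversible release before binding catches up. When that is possible, you pre-incubate at assay temperature before adding activator, and only then decide.

Your antibody, however, recognizes a linear stretch encoded by an exon that mice do not have. The mouse protein has no such site to bind, quickly or slowly, and neither warmth nor extra time will create one. It would be different if the stretch were present with a substitution or two, since sequence alone would then say little about how fast it binds.

So go ahead with the ordinary interpretation. The human samples show that the antibody is active, and the missing exon explains the mouse result. On the sheet, write: "Blocks the human protein. No inhibition of the mouse protein, which lacks the epitope. Pre-incubated on ice and assayed at 30 °C."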